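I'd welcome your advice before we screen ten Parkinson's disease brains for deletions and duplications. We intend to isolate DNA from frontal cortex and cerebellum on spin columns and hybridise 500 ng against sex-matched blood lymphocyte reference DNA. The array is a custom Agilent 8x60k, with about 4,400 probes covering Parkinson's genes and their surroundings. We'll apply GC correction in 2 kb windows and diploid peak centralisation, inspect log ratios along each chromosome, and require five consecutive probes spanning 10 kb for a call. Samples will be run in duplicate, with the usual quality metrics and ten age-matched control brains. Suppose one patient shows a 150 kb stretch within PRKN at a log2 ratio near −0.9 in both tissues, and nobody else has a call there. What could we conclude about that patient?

A log2 ratio of −0.9 corresponds to about 54% of the reference signal, or roughly 1.1 copies. That is close to the −1 expected for loss of one allele, allowing for ordinary array compression. A 150 kb stretch in a densely covered gene should also comfortably exceed the calling threshold.

Long-range waves deserve consideration, because column-extracted postmortem brain and lymphocyte DNA can differ in recovery, fragmentation and labelling. Those differences need not cancel in the ratio, and correction in 2 kb windows may leave broader trends. However, such waves are typically gradual and roughly 0.1 to 0.3 log2 units in size, well short of a near halving. A wave caused by the array design would also recur at the same probes in the other nineteen brains. Unusually poor DNA from one donor should disturb many regions of similar composition, rather than produce one deep, bounded loss in both tissues.

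The reference could also carry its own variant. A heterozygous duplication there would give only about −0.58, however, and would appear in every sample compared with that reference. Neither the depth nor the restriction to one patient fits.

The patient therefore very probably carries a real heterozygous deletion of about 150 kb within PRKN. Its near-complete representation in both cortex and cerebellum strongly favours a germline origin, although non-neural tissue would be needed to distinguish that from a very early somatic event. MLPA, droplet PCR or a junction PCR would confirm it, and its coordinates will show whether it removes exons, since PRKN has very large introns. The deletion alone would not establish the cause of disease, because PRKN parkinsonism is recessive. The gene should be sequenced for a second pathogenic variant on the other allele.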